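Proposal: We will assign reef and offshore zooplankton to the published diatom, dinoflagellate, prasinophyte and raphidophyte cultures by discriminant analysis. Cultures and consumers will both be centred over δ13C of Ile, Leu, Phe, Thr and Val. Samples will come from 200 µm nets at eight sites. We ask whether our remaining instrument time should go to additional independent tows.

Review: This panel is one short of the published six, and extra replication would be wasted if the omitted measurement were the one distinguishing the sources of interest. Classes merge when their only substantial difference goes unmeasured. In this library that happens when isoleucine is left out: diatoms and prasinophytes overlap, taking the reef and offshore contrast with them.

The proposal includes Ile, however. The absent amino acid is Lys, which helps, but without which these four groups still separate. Fit the model on the five listed, centred as described, and report its ordinary cross-validation. I support spending the remaining time on independent tows, divided evenly between habitats.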